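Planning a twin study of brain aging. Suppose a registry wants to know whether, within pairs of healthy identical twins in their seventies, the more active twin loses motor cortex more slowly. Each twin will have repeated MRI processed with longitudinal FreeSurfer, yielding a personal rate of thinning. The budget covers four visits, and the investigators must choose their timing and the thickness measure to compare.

Most planners would fit the visits into two or three years and average thickness across the cortex to quiet the noise. Yet mean thickness tracks individual change only about as reliably as an ordinary region, or a little better. Pairing does not remove the difficulty, since each twin's slope carries its own measurement error.

What separates people's slopes from that error is elapsed time. Typical reliability for individual slopes climbs from about 0.25 at two years to 0.5 at four and 0.8 at eight. Squeezing another visit into a fixed period adds only about 0.02.

To evaluate a schedule, center the scan years on their mean, square them and add them to get T. From similar cohorts with four or more scans spanning over four years, obtain S, the variance of annual percentage slopes adjusted for age, sex, cohort and scanner. Halve the variance of percentage differences between separate-day rescans to get E. Given linear change and independent errors, each twin's slope has reliability S/(S + E/T).

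The registry should run this calculation for motor cortex, keep that outcome, and spread its four visits across eight years.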